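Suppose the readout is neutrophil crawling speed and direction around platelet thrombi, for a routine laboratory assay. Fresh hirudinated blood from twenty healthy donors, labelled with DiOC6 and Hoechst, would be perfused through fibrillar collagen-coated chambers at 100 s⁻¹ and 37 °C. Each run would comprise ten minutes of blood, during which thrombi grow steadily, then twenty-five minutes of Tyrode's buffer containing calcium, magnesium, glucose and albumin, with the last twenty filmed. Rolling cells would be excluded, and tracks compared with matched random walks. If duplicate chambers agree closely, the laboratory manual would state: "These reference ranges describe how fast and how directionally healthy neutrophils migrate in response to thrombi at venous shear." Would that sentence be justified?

I need the tracks to reflect a response to thrombi, so both the neutrophils and the stimulus have to last until filming. During the blood phase, platelets accumulate on collagen, expose P-selectin and release chemoattractants. Hirudin preserves divalent cations, although it blocks thrombin, and 100 s⁻¹ is a reasonable venous shear rate. Recruitment should work.

Then comes the buffer. Calcium and magnesium support integrins, while glucose and albumin support the cells, so I expect crawling to continue. Excluding rolling cells keeps them from inflating the speeds.

What happens to the signal, though? Growing thrombi continually gain fresh platelets, each releasing a finite store of mediators, including CXCL7 precursors. The switch ends that supply and removes plasma. Ten micrometres above the wall, fluid moves at about 1 mm/s, so free mediators clear in seconds. Even with hindered diffusion at 10 µm²/s, escape from a 20 µm aggregate takes roughly a minute. Filming starts five minutes after the switch and ends twenty minutes later.

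Bound chemokines, P-selectin and residual secretion may still guide cells. But I would be filming around washed thrombi that have stopped growing, with a soluble stimulus that is probably weaker and fading. Speed and direction could both differ from those in blood, by an amount nobody has measured here.

Do the checks resolve this? Random walks test whether movement is biased, but flow or platelet contact could produce bias too. Duplicate chambers undergo the same washout, so they could agree closely while sharing the same shift. Twenty donors cannot remove it either.

The sentence is therefore not justified as written, although the assay can still serve as a standardized comparison. I would keep the protocol and write: "These ranges describe healthy-donor neutrophil crawling around preformed, collagen-bound platelet thrombi, 5–25 minutes after replacing hirudinated blood with plasma-free buffer at 100 s⁻¹. They may not represent migration around growing thrombi in blood."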